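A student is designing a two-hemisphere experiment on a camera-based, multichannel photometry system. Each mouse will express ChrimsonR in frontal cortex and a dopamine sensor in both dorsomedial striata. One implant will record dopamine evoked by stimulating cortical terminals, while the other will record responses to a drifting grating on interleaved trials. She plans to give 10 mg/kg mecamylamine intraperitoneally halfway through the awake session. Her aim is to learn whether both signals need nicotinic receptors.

**1. If the grating response shrinks and the terminal response holds steady, can she conclude that only the first is nicotinic?**

She cannot. That pattern can arise even when both depend on nicotinic receptors, because a systemic dose sufficient for a sensory response can fail against optogenetic stimulation. Recording both simultaneously does not remove the problem. Artificial drive may overpower a partial block, but this is unproven, so weaker light is no assured remedy. Peripheral effects restrict larger doses.

**2. How should she run the experiment?**

She should fit the stimulated hemisphere with an optofluid cannula, allowing illumination, recording and infusion at a single site. She then fills a pump-driven 10 µL gas-tight syringe with fresh, filtered mecamylamine at 2 µg/µL in sterile saline.

Her baseline should last about 7.5 minutes, with terminal stimulation every half minute. Suitable starting stimuli are one, three or ten 10 ms pulses of 625 nm light at 5.5 mW, with trains at 20 Hz. Next she delivers 0.6 µL at 0.06 µL/min and repeats the sequence. Every mouse also receives saline through that cannula on another day, with the order counterbalanced. The opposite hemisphere cannot replace this control, since it has a different trigger and receives no fluid.

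**3. How should she quantify and interpret the outcome?**

She finds the peak in the two seconds after stimulation and computes percent remaining as 100 × post-infusion peak / baseline peak. For each pulse count, she compares drug and saline within mice. A little under half may remain, although that expectation has limited support and may not hold in other striatal regions. The residue could reflect unblocked receptors, muscarinic signaling or cortical collaterals to the midbrain. Because this concentration may also inhibit NMDA receptors, she should test whether evoked calcium signals in cholinergic interneurons persist after infusion.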